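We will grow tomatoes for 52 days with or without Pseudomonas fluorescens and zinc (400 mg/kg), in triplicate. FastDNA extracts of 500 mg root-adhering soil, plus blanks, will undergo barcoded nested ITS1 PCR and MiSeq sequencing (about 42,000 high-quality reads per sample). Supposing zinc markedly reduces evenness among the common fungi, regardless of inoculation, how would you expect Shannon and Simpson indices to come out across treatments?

Both indices respond to the proportions of ITS1 reads assigned to each taxon. Simpson is governed by the dominant taxa, while Shannon gives somewhat more weight to rarer ones.

Limited depth could leave rare fungi unsampled, but at 42,000 reads a taxon at 1% yields about 420 reads and one at 0.1% about 42. The common fungi are therefore well measured. The missing tail affects richness, but changes Shannon little and Simpson negligibly.

Nested PCR, differing ribosomal copy numbers and DNA from dead fungi can distort or dampen proportions. To erase a marked shift, however, these effects would have to consistently offset the taxa favoured by zinc, which is unlikely with identical processing and 52 days of turnover. Without a zinc effect, the treatments should give similar indices, and the blanks would expose substantial reagent contamination.

Shannon and Simpson diversity (1−D or 1/D) should both be lower in the two zinc treatments than in their zinc-free counterparts, with a similar drop whether or not Pseudomonas is present. If the software reports Simpson as dominance, D, that value will rise with zinc.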